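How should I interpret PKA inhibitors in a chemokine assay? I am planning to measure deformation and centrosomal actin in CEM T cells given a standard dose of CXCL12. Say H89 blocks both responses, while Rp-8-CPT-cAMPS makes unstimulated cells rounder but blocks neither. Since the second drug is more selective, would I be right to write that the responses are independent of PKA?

This pattern arises when CEM cells receive a strong CXCL12 stimulus. The antagonist rounds resting cells and increases their centrosomal actin, but it counters the induced responses only under weaker stimulation. Perhaps abundant cAMP outcompetes it, or perhaps only a strong signal overcomes the shifted baseline. Either way, PKA does contribute, so your conclusion would be wrong.

Leave the antagonist at 200 µM for 30 minutes and turn down the chemokine. For deformation on VCAM-1, coat with 0.3 µg/ml instead of 1. For actin, use 25 ng/ml soluble CXCL12 instead of 100. Read both at five minutes, expecting incomplete inhibition.

Run zero, reduced and standard CXCL12 with and without the drug. Compare stimulated drug-treated cells with resting drug-treated cells, and do likewise for vehicle. You are looking for a smaller change under the drug while the vehicle response remains obvious.

Ht31 (20 µM, one hour) gives independent confirmation: it disrupts PKA anchoring and prevents deformation even at full CXCL12, unlike Ht31-P. Do the reduced-dose experiment with that peptide pair, and leave H89's other targets aside.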